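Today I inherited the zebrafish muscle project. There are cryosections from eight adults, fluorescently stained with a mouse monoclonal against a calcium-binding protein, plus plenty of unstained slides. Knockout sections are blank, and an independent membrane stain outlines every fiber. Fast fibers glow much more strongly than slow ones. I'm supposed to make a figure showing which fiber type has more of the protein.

The knockout tells me the antibody is specific, but slow fibers might simply conceal its epitope. That would repeat in all eight fish. I can't tell how likely it is, so I'll co-stain spare slides with a rabbit antibody recognizing another region.

For each fish and antibody, I'll calculate log2(fast/slow) from background-subtracted mean intensities. I'll believe the difference if both values have the same sign and the gap between them is small beside the effect. If they conflict, my figure will describe antibody labeling, and abundance must await mass spectrometry of isolated fibers.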